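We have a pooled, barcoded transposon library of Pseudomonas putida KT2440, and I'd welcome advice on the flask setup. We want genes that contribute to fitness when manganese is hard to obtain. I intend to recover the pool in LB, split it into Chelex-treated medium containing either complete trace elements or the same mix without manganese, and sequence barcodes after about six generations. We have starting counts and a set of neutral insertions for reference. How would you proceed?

Sequencing cannot detect a defect that the medium has already repaired. Your dropout flask contains iron, and 1 µM can be enough to rescue a mutant that handles manganese shortage badly.

Prepare a base with magnesium and calcium restored but no added manganese, iron or zinc. Preculture the pool there and take fresh starting counts. Dilute 1:100 into replicate flasks of base, base with each metal individually at 1 µM, and base with all three. Masking is not established across species, and these flasks will test for it in yours.

Pilot first, ideally including a known sensitive mutant. If the parent scarcely grows, use the smallest supplement that gives measurable growth while preserving that mutant's defect.

Harvest before the plateau. For each gene, divide its final-to-starting count ratio by that of the neutral insertions. Pursue values below one in the base that approach one with manganese, whether or not iron also restores them.

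Finally, because several metals were missing, rebuild hits individually and check that removing manganese importers worsens their defect against the importer-deficient parent.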